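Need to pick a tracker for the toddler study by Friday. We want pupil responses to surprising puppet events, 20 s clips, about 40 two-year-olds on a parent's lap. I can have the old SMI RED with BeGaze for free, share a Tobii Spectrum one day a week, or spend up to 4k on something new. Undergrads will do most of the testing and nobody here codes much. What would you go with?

I'd take the Spectrum. It copes well with wriggling toddlers, and undergrads can run Tobii Pro Lab without coding. Confirm before Friday that the licence is included. Allow for testing 55 to 60 children to keep 40, which is about 15 weeks at four per day.

Choose the RED only if that schedule won't work and it tracks well in five pilot children, since it's unsupported and likely to lose more data. Judge that by the share of exported samples with a positive pupil diameter and no blink label, because BeGaze's tracking ratio can stay high through long dropouts labelled as blinks. Nothing new at 4k rivals the Spectrum, so spend the money on family payments and someone to write the pupil cleaning script.

Match brightness between surprising and expected clips, keep the second before each event identical for your baseline, and give parents opaque glasses so the tracker finds the child's eyes.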